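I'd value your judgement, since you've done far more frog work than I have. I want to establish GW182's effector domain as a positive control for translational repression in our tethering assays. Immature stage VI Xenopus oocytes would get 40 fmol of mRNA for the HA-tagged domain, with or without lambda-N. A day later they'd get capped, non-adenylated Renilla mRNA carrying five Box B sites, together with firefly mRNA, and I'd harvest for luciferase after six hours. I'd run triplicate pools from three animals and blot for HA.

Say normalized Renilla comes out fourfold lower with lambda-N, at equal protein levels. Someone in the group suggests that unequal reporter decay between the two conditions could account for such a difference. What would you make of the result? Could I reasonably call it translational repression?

I'll follow the Renilla RNA from the needle onwards. It enters the cytoplasm with firefly RNA, so variation in injection volume and leakage largely cancels. It then binds the tethered domain, which recruits deadenylases. In a somatic cell, I'd expect tail removal, decapping and destruction, so your colleague's suggestion is a fair one.

Here, though, there is no tail to remove. Could the recruited machinery trigger decapping directly? Stage VI oocytes have very little decapping activity, and capped RNAs without tails generally persist for many hours. To explain the whole effect, tethering would have to cut the average template available over six hours by 75%. Against a stable control, that requires a half-life of roughly an hour, which I find implausible in these cells. Even a 20% loss of average template would leave about threefold repression.

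The surviving RNA can either engage ribosomes or sit in silent particles, and the latter is itself translational repression. Both conditions make the same Renilla enzyme, so I see no reason for its turnover, loss into the yolk pellet or light output to differ. I'd just check that raw firefly values are similar, so that the ratio reflects a fall in Renilla.

So yes, I'd call this translational repression, independent of a poly(A) tail, and adopt the domain as your positive control. For publication, a northern blot or random-primed RT-qPCR at zero and six hours would document stability, whereas oligo(dT) methods would miss your reporter. I'd expect similar RNA levels in both conditions.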